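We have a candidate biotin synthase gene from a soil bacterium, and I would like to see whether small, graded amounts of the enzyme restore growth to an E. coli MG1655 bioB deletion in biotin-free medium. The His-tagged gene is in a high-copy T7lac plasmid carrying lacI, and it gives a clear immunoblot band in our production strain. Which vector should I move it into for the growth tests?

Try the plasmid you have first. Even without T7 polymerase, high-copy T7lac vectors can give modest expression that rises with IPTG, so recloning may waste a week. Transform the deletion strain and grow it with biotin at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Blot at OD600 0.6, normalize to total protein, and select doses giving graded bands. Wash away the biotin and test growth beside identically dosed empty-vector cultures. This is unproven for your enzyme, so change vectors if bands are missing or constant, or if you need a true off state.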